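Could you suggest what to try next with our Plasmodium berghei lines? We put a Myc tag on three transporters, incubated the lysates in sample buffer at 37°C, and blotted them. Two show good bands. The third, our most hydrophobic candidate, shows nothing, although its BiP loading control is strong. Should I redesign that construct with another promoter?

Your missing protein is the most hydrophobic, and you have only tested it warmed. Even 37°C can erase such a band, probably through aggregation, while other transporters blot normally. Before redesigning, digest a fresh pellet with DNase I, since the old sample may be unrecoverable. Add an equal volume of room-temperature 2× Laemmli, split it, and compare about 45 minutes at room temperature and 37°C. Include matching untagged controls and a long exposure. Evidence for this rescue is limited, but call expression unconfirmed until you have tried it.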